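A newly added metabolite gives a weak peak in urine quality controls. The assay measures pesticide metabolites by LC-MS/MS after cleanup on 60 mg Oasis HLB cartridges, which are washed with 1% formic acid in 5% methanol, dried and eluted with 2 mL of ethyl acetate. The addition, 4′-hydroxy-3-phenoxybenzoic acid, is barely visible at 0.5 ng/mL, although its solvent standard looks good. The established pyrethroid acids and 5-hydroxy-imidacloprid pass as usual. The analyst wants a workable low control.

Most people first raise the spike. That makes the control visible but leaves real samples just as hard to measure. Under these conditions, expect only about a tenth of this metabolite to come through HLB, whereas Bond Elut Plexa can recover essentially all of it. The passing acids offer no assurance, because acidity alone does not predict the loss. Do not switch blindly either, since Plexa can lose most of the polar neutral 5-hydroxy-imidacloprid.

1. Test both sorbents with the entire panel. This is the decisive step. From one urine pool, prepare blanks, three pre-extraction spikes and three post-extraction spikes per sorbent.
2. Work out recovery as 100 × pre-extraction area / post-extraction area. Substitute a labeled analog for anything already in the pool. Results much higher than 100% point to interference.
3. Trace the missing material. Finding it in the load effluent or wash means weak retention. Finding it in a second elution with methanol or ammoniated methanol means the first elution was incomplete.
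4. Change the sorbent or try another eluent. Where a compromise is unavoidable, protect the analytes that need the most sensitivity and assign matching labeled standards to those that recover badly.
5. Increase the wash methanol from 5% to 10%, then 15% and onward, stopping short of any analyte loss.
6. Verify low-level precision and determine the matrix factor, which is post-extraction area / solvent standard area, in dilute and concentrated urines. Base the control level on recovery multiplied by this factor. In highly concentrated extracts, suppression can remove over nine tenths of this metabolite's signal even at full recovery.

These magnitudes rest on little data, so replace them with your own measurements. The cause is unproven, and HLB may perform differently with methanolic or basic eluents.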